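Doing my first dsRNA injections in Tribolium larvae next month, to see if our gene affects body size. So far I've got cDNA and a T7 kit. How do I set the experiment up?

I'd inject two non-overlapping dsRNAs against your gene separately, alongside GFP dsRNA and buffer controls, and score pupal size. Agreement between the two fragments is your best evidence of specificity.

Choose regions of 300 to 500 bp, check them against the Tribolium genome for shared stretches of about 20 bases, and look at iBeetle-Base for known lethality. Amplify with the T7 promoter on both primers and sequence the products. You'll need a plasmid template for GFP. Transcribe up to 1 µg for four hours to overnight, treat with DNase and purify. Anneal by heating to 95°C and cooling slowly, check on a gel, and dilute to 1 µg/µl in injection buffer with a little food dye.

Start timed egg collections now, rearing at 30°C on wholemeal flour with 5% yeast. Use larvae about 12 to 15 days old within a narrow weight range, since late last instars have little growing left to do. Randomly assign 30 to 40 per group and repeat with three cohorts.

Immobilize them on ice or with CO2, stick them lightly to double-sided tape, and inject roughly 0.2 µl with a pulled glass needle. Go between dorsal abdominal segments, off the midline to miss the heart. Let the wounds seal, then house them individually with equal flour, because crowding affects size. Inject extras for qPCR at three to five days, using primers outside the dsRNA regions.

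Check daily, then sex, weigh and photograph pupae within a day of pupation. Include sex in the analysis, as females are heavier, and record deaths and time to pupation to separate faster growth from longer feeding. If knockdown is lethal, try tenfold and hundredfold dilutions.

Practise with dyed buffer until at least 80% survive. A trial with vermilion dsRNA, which removes eye pigment in dark-eyed strains, will confirm your technique.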